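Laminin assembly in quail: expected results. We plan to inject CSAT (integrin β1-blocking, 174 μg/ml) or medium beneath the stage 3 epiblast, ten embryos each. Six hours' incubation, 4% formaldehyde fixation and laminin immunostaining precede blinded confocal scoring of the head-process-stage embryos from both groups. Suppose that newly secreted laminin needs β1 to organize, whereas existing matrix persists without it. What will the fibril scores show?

CSAT-injected embryos should have lower fibril scores than medium-injected controls, with a partial loss of organized laminin. Expect sparse, interrupted fibrils and more punctate or diffuse staining where matrix was laid down during the incubation, alongside surviving older matrix.

The antibody prevents β1 integrins from organizing newly secreted laminin, but that laminin is still made and can still be stained. Matrix assembled before injection does not need β1 to persist, so it sets a floor under the scores. Controls keep this older matrix and add six hours of new assembly. The contrast should therefore be greatest where basement membrane is forming or expanding fastest, and its size will depend on how much of the scored matrix is new.

A general developmental delay could also give immature matrix, but that would require the treated embryos to be appreciably younger in stage at scoring. Both groups have advanced from stage 3 to the head-process stage in the same six hours, so like stages are being compared. The lower scores will reflect impaired β1-dependent assembly of new laminin.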